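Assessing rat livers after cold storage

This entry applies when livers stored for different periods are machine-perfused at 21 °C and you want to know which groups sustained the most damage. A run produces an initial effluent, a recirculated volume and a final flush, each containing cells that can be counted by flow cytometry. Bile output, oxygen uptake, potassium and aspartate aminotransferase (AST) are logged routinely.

Severely injured livers release their intact hepatocytes late in perfusion. Their initial effluent can consequently show a far smaller hepatocyte share than that of moderately injured livers.

1. Divert the first 100 ml and do not grade from it, because it can invert the ranking.
2. Recirculate about 400 ml for three hours. Standardize time and pressure limits, since shedding changes during a run.
3. Collect the mixed recirculated volume before flushing. This is the essential step, as it captures release across the whole period. The final flush separates groups less clearly.
4. Centrifuge at 200 g and stain within one hour. Among whole nucleated cells, count ASGR1-positive events without CD45 or SE1, which excludes leukocytes and endothelium.
5. Record 100 × hepatocytes / nucleated cells together with both counts, because injury shrinks the denominator.
6. Verify that higher shares accompany higher AST, less bile and lower oxygen uptake, since the supporting evidence is sparse.
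7. Compare groups only. No individual viability threshold exists, and other species, temperatures or warm ischemia require separate validation.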